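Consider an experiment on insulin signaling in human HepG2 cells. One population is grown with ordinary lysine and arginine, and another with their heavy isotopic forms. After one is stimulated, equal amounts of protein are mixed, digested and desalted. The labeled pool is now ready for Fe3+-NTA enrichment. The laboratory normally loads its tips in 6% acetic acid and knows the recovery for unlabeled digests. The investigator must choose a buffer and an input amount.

Whether labeling affects enrichment depends on what the label does to the molecule. Tandem mass tags add chemical groups to peptide amines, and phosphopeptides so modified may run through Fe3+-NTA or TiO2 under otherwise reliable conditions. When such tagging comes first, Fe3+-NTA should be loaded in 0.5% acetic acid at approximately pH 3, with recovery measured on tagged material.

The present pool was labeled metabolically, by SILAC. Its heavy amino acids differ from the light ones only in their isotopes, so the peptides carry no added group and bind as ordinary peptides do. The laboratory's existing buffer and recovery figure remain suitable.

The investigator should therefore take the customary amount of digest, equilibrate the tip and load in 6% acetic acid, and then wash, elute and desalt as usual. Each phosphopeptide is quantified from its heavy and light precursor areas. An unenriched aliquot supplies the correction for unequal mixing, and biological replicates, preferably with the labels swapped, show which insulin responses are reproducible.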